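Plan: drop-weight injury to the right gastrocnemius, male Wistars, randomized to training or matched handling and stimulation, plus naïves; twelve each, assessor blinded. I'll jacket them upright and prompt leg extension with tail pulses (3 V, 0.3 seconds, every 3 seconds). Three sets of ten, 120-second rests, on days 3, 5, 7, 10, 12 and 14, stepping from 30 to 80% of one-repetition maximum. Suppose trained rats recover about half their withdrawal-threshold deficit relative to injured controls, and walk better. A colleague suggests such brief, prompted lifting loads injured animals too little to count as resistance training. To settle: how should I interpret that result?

Your colleague's concern turns on intensity and volume. Each set lasts about 30 seconds, so a session contains 90 seconds of lifting cycles and four minutes of rest, and the programme totals 180 lifts. That is brief, but three sets of ten approaching 80% of maximum is an ordinary resistance prescription. The 0.3-second pulse only cues the movement, and the weight sets the effort. The early 30% sessions are light, as suits a healing muscle.

Injured rats could shift work to the left leg, but they would have to spare the right almost entirely to remove its training stimulus. That is unlikely over repeated heavy lifts, and injury lowers its capacity, so even a reduced share can be demanding. Tail stimulation, about nine seconds per session, and restraint could cause stress analgesia, but your injured controls receive matched handling and pulses, so this is unlikely to explain the difference.

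I would read the result as showing that a short, progressive resistance programme roughly halves post-injury mechanical hypersensitivity and improves walking. Too little load would mainly be an explanation for finding no benefit. Report the loads actually completed, and leave open whether hypertrophy occurred or lighter exercise would work equally well.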